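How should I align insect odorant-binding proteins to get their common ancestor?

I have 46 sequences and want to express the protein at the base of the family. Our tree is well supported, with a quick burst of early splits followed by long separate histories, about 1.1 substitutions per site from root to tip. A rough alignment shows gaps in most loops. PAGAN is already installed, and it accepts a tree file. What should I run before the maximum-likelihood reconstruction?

Best answer: Most people would hand PAGAN their trusted tree, but in deep, gappy, star-like families even the correct guide tree can worsen its root reconstruction while improving shallower nodes. Clustal Omega shares this weakness.

Use MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to recover roots better. Cross-check with PRANK, which does benefit from your tree. Reconstruct from both untrimmed alignments on your trusted tree. Distrust an unusually long ancestor, since splitting homologous residues across columns seems more harmful than merging unrelated ones. The evidence is simulation-based, so test close choices by simulating on your tree.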